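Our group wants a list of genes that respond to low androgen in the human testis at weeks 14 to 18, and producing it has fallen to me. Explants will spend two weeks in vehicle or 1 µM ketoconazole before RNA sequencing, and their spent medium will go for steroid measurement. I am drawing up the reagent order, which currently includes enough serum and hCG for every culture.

I should omit hCG from the base medium and reserve 1 IU/mL for a separate stimulation control. Given to every culture, it could keep testosterone high despite ketoconazole, leaving me with a gene list that says nothing about deficiency. Unstimulated second-trimester tissue produces enough for inhibition to show. Before sequencing, I will combine each fragment's 48-hour harvests over all 14 days and confirm that testosterone falls against vehicle from the same fetus. Experience with hCG is inconsistent elsewhere, so I will also use spare fragments to see whether adding it erases that difference here.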